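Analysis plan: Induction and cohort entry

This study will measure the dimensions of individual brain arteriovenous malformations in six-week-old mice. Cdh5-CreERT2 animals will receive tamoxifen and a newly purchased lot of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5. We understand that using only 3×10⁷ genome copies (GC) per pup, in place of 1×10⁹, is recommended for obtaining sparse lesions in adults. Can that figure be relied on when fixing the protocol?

Without the reduction, mice develop dozens of lesions and die sooner, biasing measurements towards survivors. In this system, 3×10⁷ GC gives about two lesions and survival to adulthood. It is a sound starting point, though our lot could need somewhat more or less. We will therefore inject one or two litters at 3×10⁷ GC, report all deaths and count lesions across whole brains at P42. We will adjust about threefold if necessary, and open enrolment at the dose where most mice survive with one to three lesions.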